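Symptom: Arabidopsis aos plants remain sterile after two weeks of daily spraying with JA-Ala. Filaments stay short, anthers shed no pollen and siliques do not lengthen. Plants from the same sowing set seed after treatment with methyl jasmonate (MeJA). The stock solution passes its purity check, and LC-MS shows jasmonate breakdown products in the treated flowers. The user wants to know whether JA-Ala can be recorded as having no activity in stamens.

Likely cause: The assay may be unable to detect any conjugate. Expect dependable rescue from MeJA, poor rescue from free jasmonic acid and virtually none from sprayed JA-Ile, although JA-Ile is the active hormone. Polar, nonvolatile compounds probably have trouble reaching anthers in unopened buds. Breakdown products can form elsewhere in the flower, so they are no proof of useful delivery.

Check: This pattern rests on little evidence, so confirm it locally. Give six or more plants 500 µM JA-Ile on the schedule used for JA-Ala. Run equal groups with 0.1% Tween-20 and, in a separate chamber, 440 µM MeJA. Count responding plants and siliques per plant, disregarding stray siliques that do not recur.

Remedy: If JA-Ile also fails, record JA-Ala as unresolved. Do not count on dipping or doubling the dose. Consider placing solution inside buds or measuring COI1–JAZ binding with several JAZ proteins, and validate either with JA-Ile first. Continued sterility becomes informative only when identically applied JA-Ile restores seed set. It then indicates lower activity or poorer delivery.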